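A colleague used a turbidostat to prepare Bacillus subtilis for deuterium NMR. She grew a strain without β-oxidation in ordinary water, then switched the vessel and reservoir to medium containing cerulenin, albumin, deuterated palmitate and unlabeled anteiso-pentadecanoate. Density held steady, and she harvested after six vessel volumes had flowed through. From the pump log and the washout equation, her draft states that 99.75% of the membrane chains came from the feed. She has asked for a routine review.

The purity figure comes from a pump log, and no lipid was ever analyzed. Six vessel volumes leave exp(-6), or about 0.25%, of the original material. That represents roughly nine doublings, the same as two 1:20 batch passages. The equation assumes that the cells made no fatty acids after the switch, which a steady density cannot demonstrate.

In batch culture, clearing native chains and adapting the cells can take about 22–35 doublings, equivalent to some 15–24 vessel volumes. Support for that range is narrow and comes from heavy-water medium, and residual synthesis is only a suspected cause. She should use it for planning and find her own endpoint as follows.

1. Titrate the cerulenin batch, beginning around 50 µg/mL. Select a concentration that arrests unfed cells while letting supplemented cells grow. Prepare it fresh, and renew the reservoir regularly.

2. Feed each of the two fatty acids at 8 mg/L, with fatty-acid-free serum albumin at 10 g/L.

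3. Sample every three vessel volumes, which approximates one 1:20 passage. Inoculate washed cells into cerulenin medium lacking fatty acids. Growth signals a failed block, while its absence still leaves slow synthesis possible.

4. Make methyl esters from every sample and examine them by GC/MS. Follow the iso-branched chains and anteiso-17:0, since the feed contains neither.

5. Keep the culture running until those species drop below a limit chosen for the NMR experiment. If they stop declining, test the inhibitor again.

6. Analyze the harvest itself, because the cells need not incorporate the two acids in the proportions offered.

Any material left from the first run can still be analyzed. Otherwise, she should delete the 99.75% claim and write that the cells were collected after six vessel volumes and may retain an unknown quantity of native fatty acids.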